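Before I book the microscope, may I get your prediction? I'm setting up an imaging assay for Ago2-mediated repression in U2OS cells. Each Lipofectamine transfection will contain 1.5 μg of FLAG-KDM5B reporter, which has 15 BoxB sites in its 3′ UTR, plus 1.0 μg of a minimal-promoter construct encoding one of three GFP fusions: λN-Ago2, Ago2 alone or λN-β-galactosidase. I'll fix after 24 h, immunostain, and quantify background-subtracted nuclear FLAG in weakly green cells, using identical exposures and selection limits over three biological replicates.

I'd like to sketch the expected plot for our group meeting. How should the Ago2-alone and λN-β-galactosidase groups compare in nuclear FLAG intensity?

I'll start with what each control puts on the reporter. Ago2 alone can recruit silencing machinery, but without λN it has no specific way to bind BoxB. The λN-β-galactosidase fusion binds BoxB but recruits no silencing machinery. Neither should repress much, although they are inactive for different reasons, so their side effects needn't cancel.

Only one group gets extra Ago2. Could that lower protein production without tethering? To separate the groups, it would have to substantially inhibit general translation or bind this reporter through endogenous guides. Ago2 targeting depends on loaded small RNAs, and extra protein supplies no new guide against the reporter. With a minimal promoter and selection of weakly green cells, the excess should also be modest. I'd expect any effect to be small beside that of recruiting Ago2 to as many as 15 sites per transcript.

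Only the other group has a bulky protein bound to its 3′ UTR, which might alter mRNA stability or translation. But the sites lie beyond the stop codon, out of the path of elongating ribosomes, and β-galactosidase has no RNA regulatory activity. A slight shift is possible, but I see no reason for a large one.

I also wonder whether the same GFP window selects the same reporter dose, since fusions with different stabilities could reach equal brightness from different amounts of plasmid. That error wouldn't cancel exactly. Still, these are similarly sized, largely cytoplasmic polypeptides expressed from the same promoter at the same DNA ratio, so I'd expect a modest offset at most.

For the meeting, I'd draw Ago2 alone and λN-β-galactosidase at about the same high nuclear FLAG intensity, with broad, largely overlapping single-cell distributions. If you normalise the β-galactosidase median to 1, put Ago2 alone near 1 too, and λN-Ago2 clearly below both.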